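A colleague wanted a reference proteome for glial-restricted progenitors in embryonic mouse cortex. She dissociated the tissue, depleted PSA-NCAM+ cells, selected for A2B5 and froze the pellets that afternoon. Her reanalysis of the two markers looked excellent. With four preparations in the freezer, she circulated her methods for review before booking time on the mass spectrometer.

Hold the booking until a fresh isolate has been stained for βIII-tubulin. In E15 rat dorsal telencephalon, roughly four in five cells with this surface profile are postmitotic neurons. If mouse is similar, these pellets will give a largely neuronal proteome. Reanalysis with the sorting antibodies cannot reveal that, and another column cannot fix it.

The rat evidence is limited and may not transfer, so she should measure contamination at her own embryonic age. If neurons are absent, fresh pellets are suitable.

Otherwise, she should pilot selective culture, which exploits the neurons' poor survival and weaker attachment. Plate new isolates on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF. Keep them at 37°C for about a week, passage twice, and discard floating cells. Serum would induce astrocytes, while replacing bFGF with PDGF-AA would favor the neurons.

Before harvesting, she should look for zero βIII-tubulin+ cells among 300 in a sister well and confirm that parallel cultures generate oligodendrocytes and astrocytes but no neurons. The resulting proteome will describe culture-expanded progenitors.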